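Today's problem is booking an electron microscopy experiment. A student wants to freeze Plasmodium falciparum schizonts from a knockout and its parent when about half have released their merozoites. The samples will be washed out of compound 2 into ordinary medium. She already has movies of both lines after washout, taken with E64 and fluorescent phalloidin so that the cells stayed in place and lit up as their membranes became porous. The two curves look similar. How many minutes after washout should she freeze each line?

She cannot get that number from these movies. E64 blocks the final rupture of the red cell, but it can also delay the steps it permits, namely vacuole rupture and host membrane poration. Expect those to take roughly twice as long, with more scatter. If she freezes uninhibited samples on that schedule, she may collect mostly empty membranes. Nor can she assume that one time suits both lines. If the gene acts through a target of E64, the drug could hide a real difference.

So she films again, without E64. She holds mature schizonts in 1 µM compound 2 for four to six hours, equally for both lines, then washes them into medium at 37°C containing phalloidin. Washout is time zero. Filming starts at a fixed time within about 4.5 minutes, and the pilot runs to about 30 minutes. That pilot sets the window for later recordings.

In differential interference contrast, she scores vacuole rupture when contrast suddenly drops and the merozoites become distinct and mobile. Phalloidin entry marks poration, usually only seconds before host rupture, so she needs fast frames. If she misses it, host rupture gives its upper bound. Cells already burst in the first frame count as rupturing at or before that time, because dropping them would push her estimate later. She also reports the fraction that never bursts.

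Now she plots the cumulative fraction ruptured for each line and reads off where it reaches one half. Those are her freezing times. Any odd morphology needs confirming in schizonts never exposed to a PKG inhibitor.

Could she just halve the old times? No, because the evidence for the delay is limited and laboratories report mixed results. She should check it with a separate E64 arm across independent experiments, which also shows whether the knockout porates at all.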